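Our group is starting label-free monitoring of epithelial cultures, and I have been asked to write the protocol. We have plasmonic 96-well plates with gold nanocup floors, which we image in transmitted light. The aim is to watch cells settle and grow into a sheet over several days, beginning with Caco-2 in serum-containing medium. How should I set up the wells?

Coat the gold with 100 µg/mL polyethyleneimine (PEI), using 50 µL per well for two hours at 37°C. Rinse twice with sterile water to remove toxic free polymer, take a baseline in medium, and seed 20,000 cells per well. Only cell material next to the gold produces signal. Positively charged PEI generally holds Caco-2 there better than serum on bare gold, poly-L-lysine or collagen IV, while 10,000 cells or fewer give sparse readings. Experience varies between laboratories, so verify the gain against uncoated wells at several densities.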